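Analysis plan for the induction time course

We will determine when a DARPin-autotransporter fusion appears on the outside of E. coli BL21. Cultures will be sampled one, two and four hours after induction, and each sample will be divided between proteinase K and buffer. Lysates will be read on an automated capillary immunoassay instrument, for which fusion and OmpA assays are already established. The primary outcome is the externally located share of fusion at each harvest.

Every lysate will also be assayed for soluble periplasmic SurA. Accumulating fusion may weaken the envelope, so increasing internal digestion could mimic increasing display, even with OmpA nearly intact.

At each harvest, we will calculate digested/mock peak ratios for fusion (F) and SurA (S). Exposure will be credited only when F falls below S beyond replicate variation and unpermeabilized cells show surface staining. Matching losses, even of half the signal, will count as exposure not demonstrated. We will present 1 − F/S as a rough, unvalidated estimate assuming equal internal digestion.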